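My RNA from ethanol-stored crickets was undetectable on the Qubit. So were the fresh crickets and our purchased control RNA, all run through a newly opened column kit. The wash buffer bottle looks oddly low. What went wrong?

Most likely, nobody added ethanol to the wash buffer concentrate, so your RNA washed off the columns. That explains the low bottle, and the failed control points away from specimen storage.

- Read the control RNA directly on the Qubit. If it is undetectable, check the stock and repeat with fresh RNA assay reagents and standards.
- If it reads normally, add the labeled volume of 96 to 100% ethanol to the wash buffer. Use a new bottle if it leaked or its history is uncertain, and check any second wash.
- Run only the control through a column, saving the flow-throughs. If recovery is still poor, check the ethanol addition before binding, then switch kits or use TRIzol.

Hold back the remaining crickets until the control works, and mark the bottle once ethanol is added.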